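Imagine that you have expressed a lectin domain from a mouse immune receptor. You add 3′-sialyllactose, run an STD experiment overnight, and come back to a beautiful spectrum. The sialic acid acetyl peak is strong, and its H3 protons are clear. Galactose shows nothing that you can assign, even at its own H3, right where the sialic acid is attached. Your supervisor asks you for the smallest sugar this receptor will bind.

You cannot answer yet. That silent galactose could supply nearly a third of the interface, because hydroxyl contacts are not directly seen in heavy water and the nearby protons may be buried in overlap. We don't know how often this happens, so test it. Run sialic acid's α-methyl glycoside and 6′-sialyllactose alongside your original ligand, under identical conditions. If all three bind, sialic acid suffices. If only the original binds, galactose and its linkage probably matter. And report each blank as no detectable binding at the concentration you tried.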